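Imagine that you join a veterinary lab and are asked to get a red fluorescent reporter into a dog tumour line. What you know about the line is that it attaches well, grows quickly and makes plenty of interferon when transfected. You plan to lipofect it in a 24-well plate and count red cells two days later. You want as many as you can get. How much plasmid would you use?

You'll be tempted to use plenty, but less is the better bet. In human PC-3 cells, which also react strongly to DNA, cutting an EF1α-GFP plasmid tenfold without cutting the Lipofectamine LTX moves you from about 40% positive to about 70%. Your cells and construct are different, so check. Put 1, 0.25 and 0.1 micrograms on the same plate, each with the full lipid volume and no filler DNA. Measure the red fraction, the brightness and the number of survivors. Then take whichever dose leaves you the most live cells that are red enough to use.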